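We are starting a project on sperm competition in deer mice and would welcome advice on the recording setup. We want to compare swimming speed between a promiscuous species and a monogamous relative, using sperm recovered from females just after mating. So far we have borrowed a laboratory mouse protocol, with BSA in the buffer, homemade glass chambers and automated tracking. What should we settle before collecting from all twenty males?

First establish whether your sperm swim freely in those chambers. In laboratory mice, albumin protects epididymal sperm from glass, yet most freshly ejaculated sperm adhere by the head. Because they go on beating, a tracker can report a sticky sample as a slow one. That does not establish what deer mouse sperm will do, so test each species directly.

1. Prepare some chambers with both inner faces dipped in molten 0.5–1% agarose and dried. Use spacers of about 100 µm, and wet the film with warm buffer before loading.
2. Load portions of the same fresh ejaculate into these and your existing chambers. An epididymal sample could give false reassurance.
3. Watch for stationary heads with active tails, counting brief attachments as well as lasting ones.
4. Choose a surface on which no more than about 10% adhere in either species and flagellar activity is intact. Try poly-HEMA if neither qualifies.

For the main collection, keep the delay after mating short and constant. Calculate speed from cells that never attach, and give each animal's attached proportion. If that differs between species, see whether including those tracks changes your answer.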